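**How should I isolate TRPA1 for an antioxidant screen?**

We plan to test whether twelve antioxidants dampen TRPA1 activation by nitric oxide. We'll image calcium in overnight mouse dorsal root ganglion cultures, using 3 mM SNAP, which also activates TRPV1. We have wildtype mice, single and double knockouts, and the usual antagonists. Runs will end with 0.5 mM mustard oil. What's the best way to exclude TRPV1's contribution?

**Best answer**

Whichever tool you pick must remove one component while leaving another working. Components often support each other, so a removal can cost more than intended. Modellers meet this when they shuffle a simulated neural network's connections to erase learning: they probably destabilise its activity too, and learned wiring gets too much credit.

Your knockout carries that risk. Deleting TRPV1 can almost abolish slow, TRPA1-mediated SNAP responses, possibly because TRPV1 activity maintains TRPA1. You'd have nothing to inhibit, and might decide that SNAP needs TRPV1 to act at all. Strong mustard oil would still work, giving no warning. The evidence is thin and labs differ, and many knockout neurons still respond to lidocaine or hemin, so check your own cultures.

Start with wildtype cells in 1 µM BCTC, added three minutes early, since acute TRPV1 blockade largely spares the slow response. Pilot these beside TRPV1 knockouts, applying SNAP for five minutes and recording both the number and amplitude of responses starting after about a minute. Confirm that 100 µM AP-18, a TRPA1 antagonist, removes them.

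If the knockouts are silent, ten minutes of sensitisation with 100 µM forskolin and 50 µM m-3M3FBS should restore some responses, while double knockouts stay at background. That would point to weakened TRPA1, and you should screen in the BCTC-treated wildtype cells.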